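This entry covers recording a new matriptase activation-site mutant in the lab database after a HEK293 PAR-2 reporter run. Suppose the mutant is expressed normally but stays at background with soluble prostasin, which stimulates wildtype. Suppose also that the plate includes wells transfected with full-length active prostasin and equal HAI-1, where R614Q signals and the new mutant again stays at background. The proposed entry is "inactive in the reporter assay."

1. Check how prostasin was supplied. A negative call is unsafe when it rests entirely on soluble protein, because R614Q looks dead that way in HEK293 cells despite signaling with coexpressed active, membrane-anchored prostasin and HAI-1. Here the new mutant has been given both formats, so that objection does not apply.

2. Check the positive control in the cotransfected wells. Wildtype alone would show only that the conditions suit a cleavable enzyme. The R614Q response shows that this plate can also detect signaling by a zymogen.

3. Process the readings as usual. Normalize firefly to Renilla to allow for transfection differences, and express each condition relative to its background. Save the wildtype and R614Q values with the record, since they make the negative result interpretable.

4. Match the wording to the measurement. The entry describes one mutant in one assay and makes no claim that matriptase generally needs cleavage. Enter "inactive in the reporter assay," list both prostasin conditions and move on to the next construct.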